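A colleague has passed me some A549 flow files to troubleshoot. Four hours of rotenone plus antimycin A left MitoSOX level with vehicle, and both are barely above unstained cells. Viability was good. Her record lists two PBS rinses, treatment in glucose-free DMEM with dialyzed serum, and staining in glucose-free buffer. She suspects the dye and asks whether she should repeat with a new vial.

I think she should. Had these glycolytic cells been treated with glucose present, I'd suspect it was masking the response and move the inhibitors into glucose-free medium. But she excluded glucose throughout, so ordinary troubleshooting is the right course. I'll dissolve fresh MitoSOX, verify the detector channel and inhibitor stocks, and repeat her protocol, staining at 5 µM for 30 minutes. This control doesn't behave alike in every lab, so I'll confirm that the live-cell median rises above vehicle before we rely on it.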